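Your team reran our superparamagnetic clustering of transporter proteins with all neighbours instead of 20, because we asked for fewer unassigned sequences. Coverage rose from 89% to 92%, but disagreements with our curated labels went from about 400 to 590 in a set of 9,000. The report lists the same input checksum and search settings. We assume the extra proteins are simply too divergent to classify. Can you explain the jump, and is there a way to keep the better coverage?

The jump more likely comes mainly from previously assigned proteins. You gained about 270 proteins and 190 disagreements, so blaming divergence requires 70% of newcomers to be wrong. Using all neighbours also adds weak links to established families, probably blurring their boundaries, so the newcomers may be mostly correct.

1. To check, count disagreements separately for proteins assigned in both runs, newcomers and any that dropped out. A rise in the first group implicates blurring, while errors confined to newcomers support your explanation.
2. To keep coverage, raise the count in stages. Freeze the 20-neighbour clusters and replace each with the member having the smallest summed distance to the others. Cluster these representatives with the unassigned proteins at about 60 neighbours, then repeat with all, rescanning the temperature each time. Earlier assignments stay intact, including their mistakes.
3. Alternatively, build a profile HMM for each 20-neighbour cluster, and add unassigned proteins only where one profile clearly wins over most of their length.

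Check each round's additions against your labels. Stop when they become too inaccurate, and leave ambiguous proteins unassigned.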